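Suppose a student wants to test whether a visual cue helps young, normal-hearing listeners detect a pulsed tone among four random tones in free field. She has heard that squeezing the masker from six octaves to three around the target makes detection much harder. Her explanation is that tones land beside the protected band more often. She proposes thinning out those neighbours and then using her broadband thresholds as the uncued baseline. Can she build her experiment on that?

Narrowing like this raises thresholds by about 20 dB on average, where density arithmetic predicts only 4 dB. Her explanation is possible, but the cause is unknown. Listeners might instead stop hearing the target separately, and differences in listeners, practice and density could contribute. So thinning the neighbours may not restore her baseline. She should leave room for the rise and interleave both ranges in the same people, adding a density-matched broadband check that allows for its higher total level. She should then measure the cue's benefit, like any spatial release, against each range's own baseline.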